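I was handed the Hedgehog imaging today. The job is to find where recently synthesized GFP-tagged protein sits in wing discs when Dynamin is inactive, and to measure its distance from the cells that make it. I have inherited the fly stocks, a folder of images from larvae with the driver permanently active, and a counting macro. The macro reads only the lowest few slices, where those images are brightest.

Those images cannot tell me which molecules are recent. Protein was present before Dynamin stopped, so the bright base could be relocated old material or an effect of dose. I need a clean start, which means Gal80ts with shibire-ts and a single shift from 18°C to 32°C. The source cells will need a marker and wild-type Dynamin.

That changes where I should look. Hedgehog induced during the block tends to appear as puncta toward the apical side and does not coat the basal membranes. The macro could return very little, and I might wrongly decide that hardly anything was secreted.

So I will acquire the entire depth, with the lumen, at 0.5 µm intervals and rewrite the macro to find shortest distances to the source in 3D. Uninduced discs will set my thresholds. Unblocked discs, with phalloidin and Patched staining throughout, will help me judge whether uptake really stopped.

Support for the apical bias is only qualitative, so I want induced and constitutive XZ views side by side. If my induced discs show smooth basal labelling, I will first test for expression before the shift.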